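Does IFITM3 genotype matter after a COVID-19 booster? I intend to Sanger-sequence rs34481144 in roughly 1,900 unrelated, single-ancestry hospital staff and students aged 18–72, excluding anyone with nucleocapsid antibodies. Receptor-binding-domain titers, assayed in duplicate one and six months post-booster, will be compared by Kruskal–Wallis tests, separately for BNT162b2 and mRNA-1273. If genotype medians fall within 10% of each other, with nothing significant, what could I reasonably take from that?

With a null result, I'd look for steps that could make different groups appear alike. Your PCR primers are one, because they may also bind the very similar IFITM2 sequence, and co-amplification could blur genotype calls. It would take substantial miscalling to erase a real effect, though, and Sanger traces would reveal it as mixed peaks at other positions where the paralogs differ. Clean traces with IFITM3-specific flanking sequence dispose of this.

The antigen-coated surface is another, since it caps the signal as well as capturing antibody. Boosted sera can saturate it, and duplicates would agree perfectly at the ceiling. To flatten the medians, however, about half your samples would have to be at or near that limit. This would be obvious in the values, is avoided by ordinary dilution, and is less likely at six months.

I also considered age, sex and body mass index. They affect titers, but an autosomal variant should be distributed almost independently of them in unrelated people of one ancestry. With groups in the hundreds, chance imbalances should shift titers by only a few percent. To explain your null, they would also have to oppose and nearly cancel a real effect. Adjustment may improve precision, but is unlikely to change the reading.

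You could reasonably conclude that rs34481144 has no large effect on binding titers one or six months after either booster in this population of people without serological evidence of infection. Report the genotype ratios with confidence intervals, because medians within 10% do not prove equivalence within 10%. With a few hundred people per genotype and vaccine, I'd roughly expect uncertainty of 15–25%, and more if one homozygote or vaccine group is small. Small effects therefore remain possible, and the result does not address other IFITM3 variants, neutralization, T cells or protection from disease.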